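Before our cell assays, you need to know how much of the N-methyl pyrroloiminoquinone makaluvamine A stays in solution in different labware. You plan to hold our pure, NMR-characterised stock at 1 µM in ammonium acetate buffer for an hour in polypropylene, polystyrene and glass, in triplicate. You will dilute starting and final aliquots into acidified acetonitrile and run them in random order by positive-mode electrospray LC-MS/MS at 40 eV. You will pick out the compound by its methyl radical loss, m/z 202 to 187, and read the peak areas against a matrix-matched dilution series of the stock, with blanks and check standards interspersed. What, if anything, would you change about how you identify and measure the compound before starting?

The sample is a pure, NMR-characterised compound in a volatile buffer, and the result I need is a ratio of final to starting concentration. Protonated makaluvamine A fits m/z 202, and losing a methyl radical to give 187 is reasonable for an N-methylated, conjugated ring system.

Methyl loss is not very distinctive, and in a sponge extract I would worry about isomers sharing the transition. Here the stock establishes identity, and an hour in mild buffer is unlikely to move a methyl group. A plastic leachate would have to match both masses and the retention time. Quinone reduction in the source could divert some signal, but it should affect samples and matched standards alike, with drift showing in the check standards.

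I wonder about 40 eV for such a small ion. Much less energy would leave the rigid precursor largely intact, while much more would break the 187 fragment further. We may sit somewhat off the maximum, but that costs the same fraction of signal in every injection. A readily charged compound starting at 1 µM should leave sensitivity to spare, and the dilution series will reveal any flattening at the top.

Concentration matters more to the adsorption itself. Far below 1 µM, a few surface sites could take most of the compound, whereas far above it they would saturate and hide the loss. At 1 µM, appreciable binding of this cation to glass should still be visible, although the answer will belong to this concentration and buffer. An hour should capture ordinary surface binding. At the other extreme, some binding could happen within seconds, so a starting aliquot drawn from the test vessel might already be depleted.

Further losses in the autosampler seem unlikely, since acid suppresses binding to silanols and acetonitrile weakens hydrophobic sticking. Random order keeps instrument drift from masquerading as a material effect.

I would keep the identification and measurement as planned, including the transition and collision energy, taking care only to draw the starting aliquots from the common solution before dispensing it. I am fairly sure this will reveal any practically important difference among the three materials.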